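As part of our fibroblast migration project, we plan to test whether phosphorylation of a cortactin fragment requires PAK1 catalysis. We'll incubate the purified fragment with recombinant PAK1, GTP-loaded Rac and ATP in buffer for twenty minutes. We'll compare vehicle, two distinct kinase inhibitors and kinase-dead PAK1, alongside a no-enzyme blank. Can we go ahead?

Your inhibitors and mutant all leave an inactive protein that can bind its partners, and such tools can agree through a shared gain of function. In fibroblasts, inactive PAK apparently serves as a scaffold for excess PI3K signalling, making migration look more dependent on catalysis than it is. Labs get mixed results, which is why work in cells calls for checking phospho-AKT and cortactin rings and trying PI3K co-inhibition.

That route needs PI3K, its membrane lipids and a cytoskeleton to respond. Your tubes contain none of them, and you are measuring the phosphate transfer itself. Even if inhibited PAK clings to Rac, there is no pathway for it to overstimulate.

Go ahead as written. Use equal amounts of wild-type and mutant enzyme, match the solvent, and subtract the blank. If the signal disappears with both inhibitors and the mutant, conclude that PAK1 catalysis is required in this reaction.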